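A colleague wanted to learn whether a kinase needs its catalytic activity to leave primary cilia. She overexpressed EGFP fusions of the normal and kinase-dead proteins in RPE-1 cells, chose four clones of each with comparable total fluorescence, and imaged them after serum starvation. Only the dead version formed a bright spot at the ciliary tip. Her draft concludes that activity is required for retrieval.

EGFP weakly self-associates, and here it is overproduced in a tiny compartment. It could trap the mutant there, while the active kinase never becomes concentrated enough to stick. Matching total fluorescence does not match tip concentration, and every clone shares the tag. Before discussing retrieval, she should rebuild both proteins with an unrelated monomeric tag such as mScarlet, keeping the promoter, linker and fusion position. She should confirm wild-type activity and compare all four constructs at similar expression. If the spot persists, she can pursue trafficking. If it vanishes, it is a likely tag artifact.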